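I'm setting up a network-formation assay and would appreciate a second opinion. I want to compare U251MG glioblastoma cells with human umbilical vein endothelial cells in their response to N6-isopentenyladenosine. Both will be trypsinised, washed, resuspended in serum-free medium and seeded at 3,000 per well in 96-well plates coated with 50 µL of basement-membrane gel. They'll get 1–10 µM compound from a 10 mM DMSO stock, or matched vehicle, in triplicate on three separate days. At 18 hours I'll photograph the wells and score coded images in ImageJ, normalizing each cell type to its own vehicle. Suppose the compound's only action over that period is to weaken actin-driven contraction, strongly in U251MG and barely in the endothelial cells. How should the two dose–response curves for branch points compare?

A freshly trypsinised cell arrives on the gel rounded, settles within minutes and attaches over the next hour or so. It then pulls on the soft matrix, aligning it towards neighbouring cells, and elongates along those tracks. Both cell types build their cords largely in this way, so branch points depend directly on contraction. A U251MG cell that pulls weakly stays isolated or in a small cluster, while an endothelial cell with nearly normal traction carries on.

One concern is that weaker contraction could preserve branches by stopping an established network from coarsening into clumps. To reverse the curve, the vehicle networks would have to be collapsing by 18 hours while treated cells still pulled well enough to connect. With sparse cells exposed during assembly, and a strong loss of contraction, failure to connect is much more likely.

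The other concern is the state of the endothelial cells. They tolerate serum withdrawal less well than U251MG, and 3,000 per well leaves neighbours roughly 100 µm apart, which is sparse for this assay. Some will die overnight and the mesh may be incomplete. However, the gel supplies attachment and some survival signals, cords form within the first several hours, and vehicle wells experience the same conditions. This should mainly lower the baseline and add noise. It would undermine the comparison only if vehicle wells had almost no junctions, which the raw counts will reveal. DMSO at no more than 0.1% is minor and matched.

The U251MG curve should therefore fall with dose, well below its vehicle value at the effective concentrations, while the endothelial curve stays near 100% or dips slightly. That separation would reflect the different sensitivity of their contraction, and would not by itself demonstrate an effect on a vessel-forming programme.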